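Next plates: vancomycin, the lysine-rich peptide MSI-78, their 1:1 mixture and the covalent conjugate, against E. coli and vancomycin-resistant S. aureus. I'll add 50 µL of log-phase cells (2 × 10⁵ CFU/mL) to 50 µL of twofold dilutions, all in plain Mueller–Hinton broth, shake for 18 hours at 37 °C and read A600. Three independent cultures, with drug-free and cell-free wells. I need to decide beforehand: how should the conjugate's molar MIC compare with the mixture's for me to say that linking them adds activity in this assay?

Let's first put both treatments on the same axis. Assuming one vancomycin per peptide, 1 µM conjugate matches a mixture containing 1 µM of each. We therefore need an equimolar mixture, with its MIC expressed per component. Summing the components would hand the conjugate a twofold advantage through bookkeeping alone. Matched properly, the mixture is the right comparator, because it already includes any help the free peptide gives vancomycin, such as opening the E. coli outer membrane.

Could plain Mueller–Hinton broth flatter the conjugate? Magnesium and calcium compete with cationic peptides for bacterial surfaces, and salt screens the attraction, so absolute MICs could rise severalfold under physiological conditions. However, both arms contain the same lysine-rich peptide in the same broth, so much of that effect should be shared. Salt would have to weaken the conjugate considerably more than the mixture to erase a real advantage. Even then, it would limit how far we could extrapolate, while leaving our claim about this assay intact.

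That leaves the resolution of the dilution series, where a one-well difference is ordinary variation.

So we should require the conjugate's molar MIC to be at least fourfold, or two dilutions, below the mixture's per-component MIC, consistently across the three cultures and judged separately for each organism. If the mixture inhibits at 8 µM of each, we need 2 µM conjugate or less. We can then say that linking adds activity in this assay, whereas an equal or twofold lower MIC would not establish a gain.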